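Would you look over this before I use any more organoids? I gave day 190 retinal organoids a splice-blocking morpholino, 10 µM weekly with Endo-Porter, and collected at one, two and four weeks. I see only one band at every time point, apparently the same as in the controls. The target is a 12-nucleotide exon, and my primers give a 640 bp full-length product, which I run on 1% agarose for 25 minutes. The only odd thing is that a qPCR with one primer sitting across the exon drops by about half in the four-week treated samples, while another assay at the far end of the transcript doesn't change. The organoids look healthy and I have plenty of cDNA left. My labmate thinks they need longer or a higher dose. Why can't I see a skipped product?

You probably do have a skipped product, but your gel can't resolve it. Losing 12 nucleotides takes 640 bp to 628 bp, a difference of under 2%, and those will run as one band on 1% agarose. Your qPCR fits roughly 50% skipping at four weeks, since the exon-dependent signal halves while total transcript holds steady. The deletion is in frame, so you wouldn't normally expect nonsense-mediated decay.

I'd hold off on a longer treatment or higher dose and use the cDNA you have:

1. Design primers in the flanking exons to give a full-length product of about 80 to 120 bp. Keep them clear of the target exon's junctions so that both forms amplify.
2. Amplify all three time points and their controls, including a no-template reaction. Start at around 28 to 30 cycles, since overcycling distorts the ratio.
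3. Run the products on 10 to 12% native polyacrylamide in TBE with a low-range ladder. A 4% high-resolution agarose gel run for 60 to 90 minutes should also work, while capillary electrophoresis is best for quantification.
4. Calculate skipping as skipped divided by skipped plus full-length, correcting stained band intensities for length. Check the controls too, because microexons are often partly skipped naturally and inclusion can change as the retina matures.
5. Sequence the smaller band to confirm that the flanking exons join exactly.

Don't be surprised by an extra, slower band on polyacrylamide. Such similar products readily form heteroduplexes, which fewer cycles or a denaturing gel will reduce.

While you wait for primers, send the existing four-week treated and control PCR products for Sanger sequencing. A trace that becomes mixed at the exon boundary, with a 12-base offset, would show skipping directly.

If the short PCR still gives one band, try a qPCR specific for the skipped junction, and check for intron retention or a cryptic splice site, since either could also lower your exon signal. Only then would I revisit dosing.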